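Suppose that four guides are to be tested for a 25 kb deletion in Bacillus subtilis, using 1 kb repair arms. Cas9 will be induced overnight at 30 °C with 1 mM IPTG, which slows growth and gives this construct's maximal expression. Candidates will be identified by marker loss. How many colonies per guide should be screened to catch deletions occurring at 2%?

One inducer concentration will decide the fate of several guides, and an input set too low can hide the more demanding candidates. The yeast complex CORVET, for example, seems unable to link membranes when given only as much signalling lipid as suits its relative HOPS. Weak guides can likewise yield nothing until a short, strong induction, which probably supplies more Cas9.

Such a rescue requires unused promoter capacity. Here expression is already maximal, so extra IPTG would add no Cas9, and the ordinary calculation applies.

Induce as planned and screen 3/0.02, or 150, colonies per guide for a 95% chance of detection. Confirm candidates by PCR and sequencing, and report a blank screen as a frequency below about 2% with this construct.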